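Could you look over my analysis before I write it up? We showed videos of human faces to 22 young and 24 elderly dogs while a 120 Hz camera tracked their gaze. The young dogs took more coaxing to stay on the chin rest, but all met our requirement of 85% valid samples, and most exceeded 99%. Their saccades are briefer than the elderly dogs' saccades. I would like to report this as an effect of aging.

First compare the groups' percentages of invalid samples. Gaps can clip or split saccades, especially long ones, so fidgety dogs may seem to make briefer saccades even when every recording passes.

Fit `duration ~ group + sex`, then add each dog's `percent_invalid` as a continuous covariate. Report both group estimates and the loss slope with confidence intervals. Do this even if youth causes the fidgeting, because a clipped saccade is still measurement error. If the difference does not survive, say that you cannot separate aging from tracking quality.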